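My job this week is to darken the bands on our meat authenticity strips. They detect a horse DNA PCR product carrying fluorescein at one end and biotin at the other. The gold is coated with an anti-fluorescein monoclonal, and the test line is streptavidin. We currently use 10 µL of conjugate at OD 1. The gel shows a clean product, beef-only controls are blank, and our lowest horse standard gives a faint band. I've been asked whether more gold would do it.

I'll start by running increasing conjugate concentrations against the lowest horse standard, with negatives alongside. OD 1, 2, 4, 6 and 8 at our usual 10 µL should cover it. Using one pooled PCR product will keep amplification differences out of the comparison.

Could extra detector prevent capture? That is a concern when the gold and the line recognize the same or overlapping epitopes, because the gold gets there first and can leave the line nothing to bind. Our gold binds fluorescein and our line binds biotin at the opposite end. Even with every fluorescein occupied, biotin stays available. I have no reason to investigate competition for capture sites, and can go ahead with the existing conjugate after the routine spectrum check for aggregation.

I'll run duplicates, include beef-only and no-template reactions at each level, and read everything at the same time after loading. Then I'll take the strongest band with clean negatives. Responses to extra gold vary between labs, so I'll check the improvement on replicated dilutions before changing our recipe.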